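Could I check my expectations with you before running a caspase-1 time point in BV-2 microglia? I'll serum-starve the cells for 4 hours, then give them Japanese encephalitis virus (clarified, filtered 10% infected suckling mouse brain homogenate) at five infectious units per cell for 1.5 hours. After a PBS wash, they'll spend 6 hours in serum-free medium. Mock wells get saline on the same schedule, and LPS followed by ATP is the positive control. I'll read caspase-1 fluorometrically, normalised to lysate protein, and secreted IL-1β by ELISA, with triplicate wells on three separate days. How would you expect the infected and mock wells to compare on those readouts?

Let's sketch what the cells need to do. IL-1β release requires both precursor production and inflammasome activation. Japanese encephalitis virus can supply both signals in microglia, through viral RNA sensing and cellular stresses such as potassium efflux and reactive oxygen species. At five infectious units per cell, most cells should encounter virus, and 7.5 hours from first exposure is early but reasonable for a response.

We should ask whether the brain material could do this by itself, since saline doesn't match it. Suppose, roughly, that the stock contains 10⁸ to 10⁹ infectious units per millilitre and we have half a million cells in a millilitre. We'd add about 2.5 to 25 µL, diluting the homogenate 40- to 400-fold. Clarification and filtration remove large debris, ATP is rapidly degraded in homogenate, and the wash removes most soluble material, including carried-over IL-1β, before collection starts. Some priming could persist, but to explain the whole response this brief, dilute exposure would also have to trigger the inflammasome. That is less likely than a viral effect unless the stock's titre is low. Equally diluted uninfected brain homogenate would be a useful check when attributing the effect.

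We might also wonder about nearly twelve hours without serum. That can stress BV-2 cells and raise the baseline, but the mock wells share it, and it would take substantial cell loss to obscure the difference. That is unlikely over this interval.

So we'd expect infected wells to show higher caspase-1 activity per milligram of protein and more secreted IL-1β than mock wells. As a rough estimate, caspase-1 might rise twofold to a few-fold, with IL-1β rising modestly from a low baseline. LPS followed by ATP will probably give the stronger IL-1β response.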